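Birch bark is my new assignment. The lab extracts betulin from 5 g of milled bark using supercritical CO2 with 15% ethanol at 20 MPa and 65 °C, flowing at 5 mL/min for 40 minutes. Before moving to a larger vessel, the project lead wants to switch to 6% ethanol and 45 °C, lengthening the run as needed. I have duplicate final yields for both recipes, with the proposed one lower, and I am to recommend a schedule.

The standard calculation fixes the amount of extractable betulin and lets the recipe alter only the rate. Its flaw is that milder conditions can lower the plateau, in which case it predicts yield that waiting won't supply. The bark might hold on to solute, though that explanation is unproven. A milder fluid can also keep extracting and nearly draw level. The evidence is limited and inconsistent, so I'll check our bark directly.

1. I'll calibrate the assay down to dilute samples, then collect timed fractions under both recipes for at least 80 minutes.

2. I'll plot cumulative betulin per gram against F = flow × time / bark mass. Our usual run supplies 40 mL/g. Scaling each curve to its endpoint would erase the difference I am looking for.

3. I'll fit Y = A × (1 − exp(−kF)) with an independent plateau A and rate constant k for each recipe. This matters most, and I'll share A only if the curves converge.

4. I'll multiply the mild-to-current yield ratio at 40 minutes by the mild recipe's own gain from running on. For doubling, about 1.1 is reasonable only once that curve has flattened. Otherwise I need its late fractions, since the gain could be far greater.

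5. If the mild plateau looks low, I'll re-extract its residue with the current recipe. More betulin would show that the bark was not exhausted.

6. I'll vary ethanol, temperature and pressure together in a Box-Behnken design with replicated center points. Heat can help with plenty of ethanol and hurt with little, and higher pressure may soften the cost of cutting ethanol.

7. I'll recommend conditions with a high plateau and end the run where the curve flattens, to save solvent.

For the larger vessel, I'll compare runs by F. If it receives much less solvent per gram, extra time may still pay there.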